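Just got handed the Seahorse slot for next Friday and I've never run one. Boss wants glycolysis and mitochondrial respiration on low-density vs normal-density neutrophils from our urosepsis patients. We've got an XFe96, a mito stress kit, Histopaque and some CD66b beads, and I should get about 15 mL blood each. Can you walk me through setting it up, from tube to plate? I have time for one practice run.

Use the mito stress kit, with ECAR as your approximate glycolysis readout.

1. Hydrate the cartridge overnight at 37°C without CO2, and coat the plate with Cell-Tak.
2. Spin fresh blood over Histopaque 1077/1119 (700 g, 30 minutes, room temperature, no brake). With only 1077, recover normal-density cells from the pellet by red cell lysis.
3. Bead-purify both fractions so handling matches, and check CD66b against CD14 by flow. In sepsis, the low-density product can include CD66b-low CD14+ monocytic cells, which could inflate OCR.
4. Seed 200,000 cells per well, ideally in quadruplicate, in XF RPMI (10 mM glucose, 2 mM glutamine, 1 mM pyruvate). Keep corners cell-free.
5. Spin at 200 g for one minute unbraked, top up to 180 µL, and rest 45 minutes at 37°C without CO2.
6. Inject oligomycin, FCCP and rotenone/antimycin (1.5, 1 and 0.5 µM final).

Practise on patient blood, since healthy donors yield few low-density cells, titrating cell number and FCCP. If monocytic cells carry over, add CD14 depletion before selection and recheck. Expect low OCR. High readings persisting after rotenone/antimycin suggest an oxidative burst.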